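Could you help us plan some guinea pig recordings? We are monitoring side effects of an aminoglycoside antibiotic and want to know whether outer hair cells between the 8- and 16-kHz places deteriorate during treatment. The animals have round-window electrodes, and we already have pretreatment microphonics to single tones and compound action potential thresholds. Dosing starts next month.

Collect new baselines first, because single-tone microphonics pool many places and can understate local injury.

Add a suppressor tone to saturate the region of interest. Sweep it from 8 to 16 kHz at 55 dB SPL. From another speaker, play a 30 dB SPL probe at the suppressor frequency divided by 2.1. At the probe frequency, subtract the complex response to both tones from the response to the probe alone.

That spacing matters most. Closely spaced tones isolate the probe's peak, where rapidly changing phase makes currents largely cancel. In chinchillas, expect that to leave a residual roughly 18 dB below the whole microphonic, against 8 dB with octave spacing. Those sizes may not transfer to guinea pigs, so pilot both spacings at several frequencies.

Accept baselines at least 6 dB above noise, estimated as half the difference between repeats. Resist turning up the suppressor, which may hide lost amplification.

Plot treatment changes against suppressor frequency, since that identifies the cells being tested, and check that they line up with your threshold shifts.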